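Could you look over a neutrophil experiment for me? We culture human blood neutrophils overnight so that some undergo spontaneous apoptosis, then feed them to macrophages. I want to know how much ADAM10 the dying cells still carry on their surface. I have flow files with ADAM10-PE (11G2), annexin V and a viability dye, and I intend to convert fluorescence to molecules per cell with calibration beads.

Hold off on the beads, because they can only count antibody that bound. On apoptotic T cells, 11G2 staining can nearly vanish, probably because exposed phosphatidylserine pulls its epitope toward the membrane. Your neutrophils expose that lipid too, so check whether they behave similarly.

1. Above all, get a measurement that bypasses this epitope. Sort intact annexin V-positive and annexin V-negative neutrophils, confirming caspase status in aliquots.
2. Label equal numbers on ice with membrane-impermeant biotin. Quench, lyse, capture on streptavidin and probe a denaturing blot for mature ADAM10. Include no-biotin and cytosolic-protein controls.
3. For routine cytometry, choose an antibody to another extracellular epitope. It could also be hidden, so validate it against the blot and a human ADAM10-knockout line.
4. Run it alongside 11G2 on cold, unfixed cells. Within the dye-excluding gate, divide background-subtracted apoptotic signal by background-subtracted live signal for each antibody.

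A much smaller ratio with 11G2 points to masking, while matching declines point to real loss. Until then, describe your files as showing 11G2 epitope accessibility, with abundance undetermined.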